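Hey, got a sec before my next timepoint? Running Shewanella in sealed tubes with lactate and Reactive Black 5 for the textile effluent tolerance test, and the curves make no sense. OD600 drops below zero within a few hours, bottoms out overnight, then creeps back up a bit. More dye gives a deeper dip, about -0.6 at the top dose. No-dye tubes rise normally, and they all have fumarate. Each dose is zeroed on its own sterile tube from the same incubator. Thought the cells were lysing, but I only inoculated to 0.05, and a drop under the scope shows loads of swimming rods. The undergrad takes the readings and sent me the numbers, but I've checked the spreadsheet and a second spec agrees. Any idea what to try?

Your cells are almost certainly bleaching the dye. Reactive Black 5 absorbs most strongly at about 600 nm, and Shewanella reduces azo dyes readily without oxygen, even with fumarate around. The sterile blank stays dark while the culture clears, so the reading goes negative, and more dye means a deeper dip. Losing your entire inoculum could only cost you 0.05. The later rise is probably growth showing once the dye is gone, though the reduction products can also darken again if air gets in during sampling.

At this timepoint, hold a top-dose tube next to its blank. It should be obviously paler. Then spin down 1 mL for about three minutes at 10,000 g and promptly read the supernatant against that blank. A reading at least as negative as the whole culture confirms it, and a scan from 400 to 800 nm should show the dye peak has collapsed.

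For growth, read each sample and its own supernatant against water and subtract the second from the first. Work quickly, since air can change the color, and dilute both equally if they read above about 1. Alternatively, wash the pellet and resuspend it in the original volume of saline. If you'd rather keep the tubes sealed, read at 750 to 800 nm, after checking that both fresh and spent cell-free medium absorb little there. Use the same wavelength for the no-dye controls. If the pellets are strongly stained or you see precipitate, fall back on plate counts, which are worth doing at the start and end of a tolerance test anyway.

Keep the existing numbers, because they give a rough decolorization time course, although you can't recover growth rates from them. Next run, have your undergrad note tube color and record supernatant absorbance hourly for the first few hours, including the sterile tubes. That gives you growth and dye removal from the same samples.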